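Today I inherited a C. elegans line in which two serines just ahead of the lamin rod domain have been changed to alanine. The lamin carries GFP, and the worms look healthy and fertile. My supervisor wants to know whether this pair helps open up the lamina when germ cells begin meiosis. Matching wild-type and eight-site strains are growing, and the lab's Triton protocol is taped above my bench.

With six sites still available, Triton might strip this lamin normally and hide a real defect. I will run it on all three strains, but make unextracted gonads a primary measurement. In single equatorial planes, I will take (rim − background)/(interior − background) for each nucleus, then divide the transition-zone mean by the mitotic mean, giving one value per gonad. Wild type should fall below 1. If my mutant sits nearer 1, the pair contributes even if extraction looks normal. No cutoff is established, so I must compare the genotypes directly.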